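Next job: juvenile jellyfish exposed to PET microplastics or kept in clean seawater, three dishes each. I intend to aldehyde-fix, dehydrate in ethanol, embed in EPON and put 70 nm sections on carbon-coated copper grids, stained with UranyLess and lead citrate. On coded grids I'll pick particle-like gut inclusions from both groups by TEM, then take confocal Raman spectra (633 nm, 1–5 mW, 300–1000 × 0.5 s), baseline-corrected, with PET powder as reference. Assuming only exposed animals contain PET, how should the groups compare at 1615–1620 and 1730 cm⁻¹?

Raman identification of plastics normally relies on isolated particles thick enough to dominate the focal volume. Yours will be 70 nm slices on carbon, surrounded by resin and tissue, so I would check both signal strength and background.

You will fill only a small fraction of the focal depth, giving much less signal than the powder. However, PET's conjugated ring and carbonyl groups scatter strongly, and you are collecting for 150–500 seconds. An inclusion about a micrometre or more across should fill the spot laterally and be measurable, although much smaller ones may be missed.

The background does overlap. Anhydride-cured EPON contains esters near 1730–1740 cm⁻¹, carbon film gives a broad band around 1500–1600, and protein has weak aromatic bands near 1605–1620. To mimic PET, these would have to produce a strong, narrow ring band together with the carbonyl band. That is unlikely, because standard EPON 812 formulations are mostly aliphatic, their carbonyls scatter comparatively weakly, and protein would bring a larger amide band near 1660. The stains should not supply that pair either. A bisphenol-based substitute resin would matter more because it has a band near 1610, so take a spectrum of your blank resin.

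The method also assumes undamaged polymer, whereas yours will have been under an electron beam. Prolonged irradiation can weaken PET's bands, and the laser can heat the suspended carbon film. Brief, low-dose viewing and starting near 1 mW should keep this manageable, with an adjacent unviewed section as a fallback.

I expect PET inclusions from exposed animals to show clear paired peaks at 1615–1620 and about 1730 cm⁻¹, matching the powder at lower intensity. Control inclusions, and natural inclusions in exposed animals, should lack that sharp pair, though they may show a broad carbon background and a weak ester band. Assign PET from the pair, supported by bands near 633, 860 and 1290 cm⁻¹, rather than from 1730 alone.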